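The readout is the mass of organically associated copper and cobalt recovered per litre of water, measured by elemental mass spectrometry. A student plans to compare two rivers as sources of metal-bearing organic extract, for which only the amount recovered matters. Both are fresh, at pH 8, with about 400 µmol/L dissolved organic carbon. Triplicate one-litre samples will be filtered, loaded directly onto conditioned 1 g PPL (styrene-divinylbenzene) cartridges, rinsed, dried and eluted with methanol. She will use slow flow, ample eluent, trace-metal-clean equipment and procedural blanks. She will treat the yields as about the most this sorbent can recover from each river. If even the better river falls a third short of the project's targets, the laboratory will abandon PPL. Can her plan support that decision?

The decision requires the yields to lie near the sorbent's maximum. A yield one third below target needs only a 1.5-fold improvement to pass, so any avoidable loss of that size matters.

Capacity is the first possible limit. One litre contains 4.8 mg of carbon, or about 10 mg of organic matter. This is 1% of the sorbent mass, so serious overloading is unlikely. Slow flow, ample eluent and clean handling with blanks address contact time, elution and contamination.

Spare capacity, however, does not ensure retention. PPL holds molecules mainly through hydrophobic interactions, while much of a river's metal-binding material consists of humic and fulvic acids, whose carboxyl groups have pKa values around 3 to 5. At pH 8 these are almost entirely ionised, so much of that material is expected to pass through, carrying its metals with it. Lowering the pH reduces the charge and could plausibly double carbon retention or more. Triplicates and blanks would not reveal this loss.

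Acid also has a cost, because protons displace metals from their ligands. At pH 2, much of the copper could be released even as carbon recovery rises. Under milder acidification, however, strong copper complexes and slowly exchanging cobalt(III) complexes may persist while being retained better. Metal yield depends on both the fraction remaining bound and the fraction retained, and nothing establishes that their product peaks at pH 8. Preserving native speciation would justify that pH, but here only the amount matters. A 1.5-fold gain therefore remains credible, and the optimum may differ between the metals.

The plan thus measures recovery at natural pH and cannot support abandoning PPL. She should first extract filtered portions of each river at about pH 8, 6, 4 and 2, with matching rinses and blanks, and judge the sorbent on the best copper and cobalt yields from that series.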